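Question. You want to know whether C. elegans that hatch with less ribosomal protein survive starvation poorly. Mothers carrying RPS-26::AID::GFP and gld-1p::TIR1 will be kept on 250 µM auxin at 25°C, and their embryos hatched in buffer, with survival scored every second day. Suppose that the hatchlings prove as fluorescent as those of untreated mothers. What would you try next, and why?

Model answer. Degradation is set off in one generation, but its result is needed in the next. In such a design, the inducer can only work where and when the degrading machinery is present. If that activity doesn't affect what the offspring end up with, adding more inducer may achieve nothing.

Here the machinery is TIR1, supplied by gld-1p mainly in the distal germline. This driver leaves hatchling RPS-26 unchanged even when mothers grow up on 1 mM auxin. Replacement of the protein in late oogenesis is one possibility, but the cause is unknown. A higher dose would therefore yield another survival comparison between equally supplied larvae.

I would change the driver before touching the dose. I would make the tagged gene homozygous with sun-1p::TIR1, which acts in the germline and early embryo, and give mothers 250 µM auxin for 24 hours from L4. Fluorescence per body area at hatching should fall by about 12% against untreated controls of that strain. In fed larvae, this slows growth until levels recover during L1. Having confirmed the drop, I would start the starvation assay.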